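A low egg-allergen reading seems to show that a biscuit is safe. Yet the assay can detect a smaller fraction of trace allergen than of abundant allergen, for unknown reasons. A correction taken from a concentrated reference therefore leaves the estimate too low.

Empty selection plates seem to show that no bacterial mutant tolerates diamide. Yet a dose survivable in liquid can be overwhelming on agar, probably because diffusion keeps replenishing it. Both false negatives come from trusting a calibration made elsewhere.

Exercise

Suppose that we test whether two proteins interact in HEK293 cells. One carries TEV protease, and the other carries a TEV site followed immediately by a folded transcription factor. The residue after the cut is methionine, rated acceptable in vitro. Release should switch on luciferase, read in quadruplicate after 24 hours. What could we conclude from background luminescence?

Solution

We could conclude very little. The in vitro rating stands where the concentrated reference and the liquid dose stood. If it overstates cleavage in cells, true partners will appear not to interact.

In HeLa FRET reporters, a site touching a folded domain can go mostly uncut overnight, probably for lack of access, and methionine can then suppress cleavage almost entirely. Suspect the same here, and test a known interacting pair.

Compare the original with a version that keeps glycine after the cut and has a charged spacer of about ten residues before the transcription factor. Use equal, subsaturating protease doses, and include a non-interacting pair, since easier cutting may raise background. Interpret a negative only with a design that clearly separates those controls.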